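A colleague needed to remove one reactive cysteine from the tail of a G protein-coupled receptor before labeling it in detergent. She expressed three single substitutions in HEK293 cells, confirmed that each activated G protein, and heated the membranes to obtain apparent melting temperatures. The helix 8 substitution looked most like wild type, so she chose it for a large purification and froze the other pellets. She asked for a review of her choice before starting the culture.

Her chosen substitution is in helix 8, where cysteines often carry palmitate, and all her measurements come from membranes. Losing palmitate can look harmless there yet strongly destabilize the receptor in detergent. Meanwhile, a mutant she rejected may purify almost as stable as wild type. Evidence for such reversals comes from one receptor, so she should test her own.

She should purify wild type and all three mutants at small scale into the final detergent, matching ligand and cholesteryl hemisuccinate. She should then heat them near 40–42 °C, adjusting until wild type decays measurably, and withdraw timed aliquots onto ice. Retained activity is A(t)/A(0), where A is background-subtracted G protein activation. That ranking decides the construct, even if the membranes disagree.

Neither position nor melting temperature identifies the acylated residue. To find it, she should digest wild type and mutants with trypsin or chymotrypsin, omitting reduction and alkylation to protect the thioester, and search tandem mass spectra for an added 238.23 Da on cysteine. A missing signal does not prove absence. She should keep the mapped cysteine and the N-terminal glycans, then check the winner at her experiment's temperature and duration.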